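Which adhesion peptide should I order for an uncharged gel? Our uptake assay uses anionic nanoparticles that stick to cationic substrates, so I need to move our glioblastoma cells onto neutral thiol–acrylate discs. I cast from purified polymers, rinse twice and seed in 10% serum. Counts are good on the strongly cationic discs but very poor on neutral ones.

Most people would graft on an integrin-binding peptide, but you may not need one. Briefly rinsed gels can inhibit colonization despite purified ingredients, probably because residues leach out, while high charge hides the problem. Before ordering, dialyze cured neutral and cationic discs for several days, changing the water daily. Seed them beside rinse-only discs, with matched disinfection, and compare live densities after a week. Neutral gels can improve roughly tenfold, although this isn't established across systems. If yours catch up and the cells spread, use them. Otherwise, try peptides on dialyzed gels.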